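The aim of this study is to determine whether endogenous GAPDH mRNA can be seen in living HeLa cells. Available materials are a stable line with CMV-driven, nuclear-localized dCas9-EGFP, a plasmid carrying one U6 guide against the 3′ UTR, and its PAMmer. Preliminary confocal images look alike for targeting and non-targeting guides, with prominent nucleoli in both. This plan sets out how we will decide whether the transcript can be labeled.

The primary factor will be guide supply relative to dCas9. The preliminary images cannot establish that the spacer failed, because a lone cassette may leave most dCas9 unloaded and nucleolar.

We will compare sequence-verified, mCherry-marked plasmids bearing one, three or six complete promoter-spacer-scaffold-terminator units, holding the spacer constant. Each will have a copy-matched non-targeting control. Where feasible, we will repeat the series with Tet-On dCas9, induced just enough to show nuclei while guide-free cytoplasm stays dark.

About 24 hours after plasmid and PAMmer delivery, we will score roughly 100 mCherry-positive cells per condition as R = (mean cytoplasmic intensity − background)/(mean nuclear intensity − background).

Labeling will be accepted if R rises with cassette number, exceeds its control, and reflects signal that colocalizes with smFISH. A PAM-proximal mismatch should lower R, and GAPDH RNA and protein must be unchanged. Persistently bright nucleoli will prompt further rebalancing before any spacer redesign.

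Guide shortage is inferred from localization, and six copies is not an established optimum, so our own series will determine the working construct.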